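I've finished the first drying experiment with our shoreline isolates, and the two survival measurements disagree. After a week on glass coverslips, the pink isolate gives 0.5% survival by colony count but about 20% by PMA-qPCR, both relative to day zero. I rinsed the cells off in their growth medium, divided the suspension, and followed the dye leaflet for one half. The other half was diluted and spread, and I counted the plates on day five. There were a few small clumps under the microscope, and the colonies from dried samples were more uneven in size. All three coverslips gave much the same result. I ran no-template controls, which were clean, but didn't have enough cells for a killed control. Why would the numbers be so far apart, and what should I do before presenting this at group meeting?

Most likely, drying left many cells with intact membranes but unable to form colonies by day five. PMA measures dye exclusion, so it often gives higher survival, and your uneven colonies suggest injury. However, without a killed control, the 20% could also be dead cells that PMA failed to suppress. A few small clumps are unlikely to explain fortyfold.

Before the meeting, I would do the following:

- Reincubate the plates, bagged against drying, for another week or two. New colonies would show delayed recovery.
- Grow fresh cells and test live and heat-killed portions with and without PMA, confirming the kill by plating. Match your original medium and cell density. Your 20% is only about 2.3 cycles, so a similar killed shift implicates the assay, while eight to ten supports a real difference.
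- If suppression is poor, try a clear, osmotically suitable buffer and a 200 to 400 bp target. Salty or coloured medium and short amplicons can all weaken it.

Present the results as "colony-forming survival" and "PMA-resistant signal", noting the missing control and avoiding any claim of viable but nonculturable cells. Next time, add coverslips for killed controls, keep an undyed portion to measure recovery from the glass, and try plates with 0.1% sodium pyruvate to help injured cells.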